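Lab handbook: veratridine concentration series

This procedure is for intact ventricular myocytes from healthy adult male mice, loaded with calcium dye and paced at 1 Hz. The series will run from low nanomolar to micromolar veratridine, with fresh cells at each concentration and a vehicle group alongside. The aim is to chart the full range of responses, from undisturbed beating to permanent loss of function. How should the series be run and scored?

Micromolar veratridine is a concern when cells must remain fit for a drug rescue test. In this preparation, 20 nmol/L already causes unpaced transients within minutes, and higher doses appear to cause irreversible calcium overload. Here, however, loss of function is part of what is being mapped, and no cell has to go on to another dose. The high concentrations belong in the series.

1. **Prepare the whole range with matched solvent.** This keeps differences in vehicle from being mistaken for effects of veratridine.

2. **Spread each isolation across the concentrations.** Cell quality varies between preparations and should not track with dose.

3. **Select cells with regular transients and no unpaced events.** A quiet baseline lets you recognize activity that starts during exposure.

4. **Use a fresh dish for each concentration, and clean the chamber and lines between dishes.** Each response should reflect one dose, without earlier calcium loading or carryover.

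5. **Superfuse every group for the same time, longer than two minutes, while pacing at 1 Hz.** Equal exposure makes the concentrations comparable.

6. **Image calcium at 20 Hz and log the stimuli.** Count peaks that fall apart from a stimulus in the final 50 seconds, so that every cell has the same scoring window.

7. **Record hypercontracture separately, with its time of onset.** A cell in extreme, lasting shortening may stop producing distinct peaks. Entering it only as zero events would make a damaging dose look harmless.

8. **Plot event counts and the fraction of hypercontracted cells against concentration.** Together with the vehicle values, these show where cells are undisturbed, where they fire between stimuli and where they fail.

Run the series through to its micromolar end as designed, and report the overloaded cells as part of the result.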